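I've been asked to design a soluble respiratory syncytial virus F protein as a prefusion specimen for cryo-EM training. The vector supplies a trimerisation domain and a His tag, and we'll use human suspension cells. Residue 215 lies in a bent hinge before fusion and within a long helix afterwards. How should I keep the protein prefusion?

People would ask whether the trimer will hold without its membrane anchor, but the trimerisation domain covers that. The standard move is a proline, and I pause because disabling one behaviour can disturb another that uses the same part. Sensor mutations meant to silence the enzyme ThsA can activate it in leaves, possibly by damaging a brake as well.

For a helix breaker to backfire that way, the wanted state must also need the helix. In HSV-1 glycoprotein B it does, which is probably why H516P traps an open intermediate, while wild type is mostly closed and the S392C/A527C disulfide closes it fully.

My hinge, however, is already bent before fusion. Only the unwanted state needs it helical, and this is just where prolines work. I'll use an established prefusion F design containing S215P, purify it by its tag and gel filtration, and freeze grids as usual.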